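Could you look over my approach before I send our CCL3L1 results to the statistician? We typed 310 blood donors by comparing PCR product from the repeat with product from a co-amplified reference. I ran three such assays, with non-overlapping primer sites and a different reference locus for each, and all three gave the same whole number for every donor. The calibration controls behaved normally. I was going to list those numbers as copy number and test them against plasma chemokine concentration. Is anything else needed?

Go ahead as you intended. I would hesitate if the calls rested on just one primer pair, since a mismatch in one copy can silence it and produce a convincing, repeatable count that is short by one. But your three assays bind at separate sites and use different references. A variant affecting one would leave it out of step with the other two, and you have agreement in every donor. Send the shared integer as the copy number, describe the three assays in your methods, and run the chemokine comparison.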